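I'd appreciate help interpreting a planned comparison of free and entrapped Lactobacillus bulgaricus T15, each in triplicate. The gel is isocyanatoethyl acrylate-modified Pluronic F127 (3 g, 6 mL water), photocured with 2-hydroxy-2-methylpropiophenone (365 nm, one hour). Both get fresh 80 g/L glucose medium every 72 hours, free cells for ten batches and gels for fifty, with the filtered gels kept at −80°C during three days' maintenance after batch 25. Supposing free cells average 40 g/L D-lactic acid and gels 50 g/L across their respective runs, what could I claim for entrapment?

Your figures correspond to roughly 0.56 g/L/h for free cells and 0.69 g/L/h for gels, or 0.50 and 0.63 g per gram of glucose supplied. Homolactic fermentation could give over 70 g/L, so glucose probably isn't running out. Acid inhibition is a likelier limit at around 0.5 M product, so I am assuming both arms receive the same neutralisation.

The freeze could kill cells or crack the gel. However, even 90% mortality takes only three or four doublings to replace, probably within one 72-hour batch, and a covalently crosslinked gel won't dissolve on cooling as ordinary Pluronic does. Losing an entire batch would lower your fifty-batch mean by only about 1 g/L. Damage would also work against the gels, so it cannot explain their advantage.

The unequal run lengths matter more. You are comparing 30 days of culture with 150, giving the gels much longer to accumulate biomass and adapt to acid. If they merely matched free cells at 40 g/L for ten batches, they would need only 52.5 g/L thereafter to average 50. That is a plausible rise, although colonisation should mostly finish within the first few batches. Comparing batches 1 to 10 in both arms will settle this without another experiment.

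You could claim that the entrapped culture averaged 50 g/L over fifty batches, including one frozen pause, about 25% above the free culture's ten-batch average. If the gap also appears in the first ten batches, as I would expect, you can credit it to the entrapment process, most likely through biomass retention. Steady late batches would additionally demonstrate about 150 days of reuse. You couldn't claim higher output per cell or a fivefold longer working life, since biomass wasn't compared and the free cultures were simply stopped at ten batches.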